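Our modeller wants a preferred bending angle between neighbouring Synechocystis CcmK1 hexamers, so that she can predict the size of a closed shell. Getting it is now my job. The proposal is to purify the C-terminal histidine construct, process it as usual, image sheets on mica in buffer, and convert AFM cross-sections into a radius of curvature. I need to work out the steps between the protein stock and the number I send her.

Her prediction depends on native curvature, and my preparation could decide the answer. Tagged CcmK1 makes dished mosaics on mica. After routine cleavage it needs magnesium and around eight times the protein, and its sheets are flat. I could send her either zero or a definite bend without knowing which belongs in a shell. Direct adhesion may suppress a real curve, or the tag may help create one.

First, then, I'll arrange to examine untagged assemblies away from mica, by cryo-EM. That has to precede any claim about a native angle.

Second, I'll keep a stock uncleaved for economical AFM and digest a separate portion. I'll deposit 50–100 ng of tagged protein in 2 μL of 10 mM phosphate, 300 mM NaCl, pH 6.5, without magnesium, and wait 15–30 minutes. MES would also do, as extended mosaics need phosphates or sulfonates.

Third, I'll image without glutaraldehyde, which lowers coverage. Patches change between scans, so every cross-section will come from a single scan. I expect dishes about 30 nm wide with rims of 1–2 nm and no resolved hexamers. Layer height alone won't test tethering, since flat tagged sheets can sit as low as untagged ones.

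Fourth, I'll image both forms in that same buffer at 60 and 500 ng, with and without 5 mM magnesium chloride. If both assemble under matched conditions and only the tagged form curves, the tag affects shape and I'll report both. If magnesium or load flattens the tagged form, I'll call shape condition-dependent, even if the two then agree. If both assemble and shape never varies, either will serve for AFM. None of these outcomes identifies a mechanism or the native shape.

Finally, I'll send the mica profiles labelled by construct and conditions, and base any angle for her model on the untagged assemblies examined away from mica.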